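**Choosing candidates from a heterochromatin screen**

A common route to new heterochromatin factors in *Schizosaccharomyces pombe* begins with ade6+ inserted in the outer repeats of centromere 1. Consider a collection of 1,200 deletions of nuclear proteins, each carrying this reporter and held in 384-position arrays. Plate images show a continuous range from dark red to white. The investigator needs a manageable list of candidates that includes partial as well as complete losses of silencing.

These colours arise because cells with a silent ade6+ gene accumulate a red pigment when adenine is scarce. Expression of the reporter both reduces the pigment and permits growth without adenine. Either change reveals a severe defect. For partial defects, however, intermediate growth is around four times as rich in known silencing genes as intermediate colour, possibly because pigmentation responds to many unrelated deletions.

Candidates should therefore be chosen by growth. Pin four replicates onto adenine-free PMG containing any other required supplements, and use a plate with adenine to identify sick strains. Incubate at 32°C for roughly five days, until a mild control such as sir2Δ is distinguishable from wild type. Assign each strain to one of four classes: strong, intermediate, slightly above wild type, or wild type. The first two classes form the shortlist, with no colour requirement and no allowance for additional pink strains.

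Support for this cutoff is narrow, and some weak mutants will escape it. Check whether known silencing genes occur in the third class, and extend the list if they do. Validate candidates by deletion PCR and by RT-qPCR, seeking at least a doubling of native centromeric transcripts.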